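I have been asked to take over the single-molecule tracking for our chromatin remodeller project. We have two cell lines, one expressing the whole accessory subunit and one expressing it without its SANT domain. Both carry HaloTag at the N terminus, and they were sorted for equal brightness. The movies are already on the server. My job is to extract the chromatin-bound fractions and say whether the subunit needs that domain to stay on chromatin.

These movies can only tell me about N-terminal fusions. Suppose Halo covers a second DNA contact. The whole subunit could hold on through SANT and look healthy, while the mutant, with one contact deleted and the other covered, would diffuse away. Equal brightness would not warn me.

So I need two more lines with Halo at the C terminus, after checking that end for predicted DNA-binding residues. I will image all four alike and divide the mutant's bound fraction by the whole subunit's for each orientation. If those ratios differ beyond replicate error, Halo is shaping the answer.

I should also titrate purified, tag-free versions against 20, 40 and 60 bp DNA, since a short piece may leave no room for the domain's contribution. Where the constructs conflict, the tag-free pair gets the most weight.

I will write "required" only if binding disappears in every arrangement. I don't know how common this interference is, so until the new lines are imaged, my report will name the fusion and leave the possibility open.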